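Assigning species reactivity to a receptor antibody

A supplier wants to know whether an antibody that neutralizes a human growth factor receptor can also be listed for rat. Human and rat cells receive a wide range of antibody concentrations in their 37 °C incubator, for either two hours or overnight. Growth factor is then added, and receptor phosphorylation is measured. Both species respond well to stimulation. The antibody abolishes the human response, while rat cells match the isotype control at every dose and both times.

A negative result in a second species deserves suspicion when antibody and target met only on ice before stimulation. An ortholog that binds slowly may then be largely unoccupied when the activator arrives, and the remedy is to pre-incubate at assay temperature.

These cells, however, spent the whole pre-incubation at 37 °C. The antibody had hours to bind before any growth factor was present, and neither a longer exposure nor a higher dose uncovered an effect. Cold cannot explain the difference, so the ordinary reading applies.

Subtract the unstimulated signal from each measurement, express the remainder as a percentage of the stimulated isotype control, and plot it against antibody concentration. Fit an inhibition curve to the human data. Leave the flat rat data without an IC50.

The datasheet should state that the antibody neutralizes the human receptor but shows no neutralization of the rat receptor after pre-incubation at 37 °C, giving the times and highest concentration tested. No further temperature comparison is needed.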